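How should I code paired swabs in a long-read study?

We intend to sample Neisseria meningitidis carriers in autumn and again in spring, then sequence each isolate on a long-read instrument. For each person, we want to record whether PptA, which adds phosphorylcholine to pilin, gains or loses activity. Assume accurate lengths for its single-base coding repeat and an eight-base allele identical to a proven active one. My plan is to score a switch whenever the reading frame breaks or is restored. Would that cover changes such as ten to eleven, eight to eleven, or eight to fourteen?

No, because meningococcal PptA modifies pilin at eight bases but not detectably at eleven, although both are in frame. Your rule would invent a gain for ten to eleven, which stays OFF, and miss the loss for eight to eleven.

Fourteen's activity is still uncertain. Test a few independent isolates by blotting denatured protein for phosphorylcholine, with active and frameshifted controls, confirmed pilin and resequenced repeats. Leave those pairs unresolved until the controls behave and the results agree. For the rest, code eight ON and seven, nine, ten and eleven OFF, then count switches.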